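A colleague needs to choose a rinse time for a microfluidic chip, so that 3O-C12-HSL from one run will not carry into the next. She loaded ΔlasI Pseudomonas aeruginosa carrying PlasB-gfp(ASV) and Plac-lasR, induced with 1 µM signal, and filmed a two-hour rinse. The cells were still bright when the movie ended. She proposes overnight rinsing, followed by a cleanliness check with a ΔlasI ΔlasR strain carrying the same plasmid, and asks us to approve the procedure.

The movie cannot set a rinse time. GFP(ASV) can have a half-life of roughly six hours in this organism, so cells may glow long after the chip is clean. The proposed check could err in the opposite direction, because Plac-lasR may supply no detectable receptor, leaving the double mutant dark in a dirty chip. Neither behavior is established for every lab, so she should verify both.

First, she should move induced cells into buffer without nutrients or signal and fit F(t) = A·exp(−kt) + background. The half-life is ln(2)/k. At growth rate µ, fluorescence needs ln(2)/(k + µ) to halve even after production stops.

Second, she should keep the ΔlasI host unless the double mutant responds to six hours of 1 µM signal, compared with solvent.

Third, she should calibrate in log steps from 1 nM to at least 10 µM, confirm a plateau, and fill in around the midpoint.

She can then expose fresh, uninduced cells to timed rinse samples for at least six hours, and choose a rinse that brings carryover below her detection limit.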